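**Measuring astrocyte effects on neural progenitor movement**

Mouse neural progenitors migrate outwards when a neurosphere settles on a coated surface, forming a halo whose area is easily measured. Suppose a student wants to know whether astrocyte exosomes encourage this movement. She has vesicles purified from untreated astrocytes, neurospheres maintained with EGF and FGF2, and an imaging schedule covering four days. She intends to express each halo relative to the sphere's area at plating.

Addition alone could mislead her, because the progenitors' own exosomes and growth factors may leave little room for further stimulation. Her first experiment should therefore lower secretion and attempt to restore migration. She selects a non-toxic GW4869 concentration, verifies reduced vesicle output per cell, and gives both inhibited and vehicle-treated spheres either astrocyte exosomes or liposomes. Rescue is the normalised area with inhibitor plus exosomes, minus that with inhibitor plus liposomes. It demonstrates activity only under reduced secretion. The approach rests on limited tumour work, so she should check it with Rab27a knockdown.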